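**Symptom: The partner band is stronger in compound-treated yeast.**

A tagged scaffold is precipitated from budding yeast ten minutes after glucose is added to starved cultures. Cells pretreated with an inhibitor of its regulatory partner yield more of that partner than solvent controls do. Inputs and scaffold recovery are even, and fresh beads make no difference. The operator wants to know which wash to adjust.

**Possible cause:** Glucose may break up the complex while the inhibitor prevents that step. CGS9343B similarly preserves calmodulin–KSR1 after EGF in overexpressing fibroblasts. Such differences can withstand lysis and precipitation, so harsher washing could remove real signal.

**Remedy:** Test whether this applies in yeast. Follow binding after glucose alone, then compare starved and refed cultures, each with solvent or inhibitor, three times independently. Express partner per precipitated scaffold, setting starved solvent to 1. If both start near 1 and only solvent drops, report inhibited release. Check that treated cells still sense glucose.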